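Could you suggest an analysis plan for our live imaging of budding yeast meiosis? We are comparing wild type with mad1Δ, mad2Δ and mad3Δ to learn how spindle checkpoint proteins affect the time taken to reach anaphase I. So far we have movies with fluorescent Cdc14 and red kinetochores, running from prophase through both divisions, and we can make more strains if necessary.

In mad1Δ and mad2Δ meiosis, Cdc14 frequently escapes the nucleolus before kinetochores form their two metaphase I clusters, whereas wild type and mad3Δ keep the expected order. Treating release as anaphase would make two of your mutants seem faster than they are.

Make all four genotypes with Rec8-GFP in place of tagged Cdc14. Call anaphase I when most Rec8 abruptly disappears and stays gone, ignoring the remnant around centromeres. Check that call against poleward movement in each genotype before settling on a common threshold.

Next, divide each cell's timeline at kinetochore splitting. The first stage begins with reclustering at prophase exit, and the second ends with Rec8 loss. Report both with their sum, because mad1Δ and mad2Δ prolong the first and shorten the second.

In your existing movies, subtract splitting time from release time and retain the negative values, which identify affected cells. The cause of this reversal is unknown, so use mad3Δ to judge which changes can reasonably be assigned to checkpoint loss.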